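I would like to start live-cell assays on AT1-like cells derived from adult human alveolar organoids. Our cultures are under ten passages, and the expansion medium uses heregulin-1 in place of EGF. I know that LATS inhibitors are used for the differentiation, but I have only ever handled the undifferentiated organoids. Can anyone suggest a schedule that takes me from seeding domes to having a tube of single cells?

The obvious first attempt is to strip out the Wnt activator and growth factors when adding the inhibitor. You get strong markers that way, but the organoids stay small, develop vacuoles and can be difficult to separate without injury.

Leave those components in. Grow the domes for 10 days, then give the inhibitor in full expansion medium for another 7, feeding every 2–4 days. Strongly AGER-positive cells appear next to SFTPC-positive ones, and the organoids carry on growing. Most live cells you harvest will be partway between type 2 and type 1.

These organoids still become compact, and digestion in either medium can stretch from the familiar 2–4 minutes to 30. You could use TrypLE at 37 °C, pipetting and looking every 4 minutes. When singles predominate, quench in cold wash medium and spin for 5 minutes at 400 × g.

Check the suspension against an intact AGER-stained dome for selective loss. Then plan your assays around the viability and the live AGER-positive cells per dome that you actually count.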